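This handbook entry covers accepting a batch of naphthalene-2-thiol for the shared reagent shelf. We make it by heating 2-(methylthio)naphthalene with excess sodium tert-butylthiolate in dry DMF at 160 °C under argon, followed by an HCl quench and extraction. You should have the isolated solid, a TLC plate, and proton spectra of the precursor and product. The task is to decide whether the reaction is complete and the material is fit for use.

These conditions can remove a sulfur from 2,2′-bis(methylthio)biaryls by closing them to dibenzothiophenes. Our precursor has a single methylthio group and no biaryl bond, so that concern does not apply, and routine thiol checks are sufficient.

1. Confirm that the SMe singlet near δ 2.6 in CDCl₃ has gone, because any remainder indicates incomplete demethylation.

2. Locate the SH singlet near δ 3.6 and integrate it against the seven aromatic protons. A ratio near one to seven supports the free thiol. If the assignment is uncertain, shake with D₂O, which removes the signal by exchange.

3. Inspect the TLC plate and spectrum for a second aromatic component, because air converts the thiol to di-2-naphthyl disulfide.

4. If SH is weak or missing, reduce a small portion with borohydride, acidify cautiously in the hood, and repeat the spectrum. Recovery of SH indicates that the batch needs reducing.

5. Check for residual DMF and tert-butyl thiol, since both distort weighing and the latter competes in later reactions.

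6. Label clean material as naphthalene-2-thiol and store it cold under argon to slow oxidation.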